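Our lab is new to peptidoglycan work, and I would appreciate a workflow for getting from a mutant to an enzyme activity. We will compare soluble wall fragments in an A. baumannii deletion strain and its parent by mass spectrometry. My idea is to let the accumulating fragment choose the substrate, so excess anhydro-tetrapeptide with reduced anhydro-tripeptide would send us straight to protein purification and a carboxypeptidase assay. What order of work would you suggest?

Put one search of your spectra ahead of the purification. The pattern you describe arises when the cytoplasmic carboxypeptidase ElsL is missing, but also when the periplasmic transpeptidase LdtAb is missing, so it cannot choose your assay.

First, look for UDP-MurNAc-tetrapeptide in mutant and parent, making sure that you can see UDP-MurNAc-pentapeptide. Cells without ElsL amass the tetrapeptide precursor, while cells lacking only LdtAb have none detectable. This holds for ATCC 17978 in log phase in LB at 37°C. Other settings are uncharted, so include both known deletions if yours differ.

If the precursor accumulates, your idea stands. Remove the permease gene ampG from your mutant and compare it with an ampG single deletion. A defect in trimming imported fragments should no longer affect anhydro-tetrapeptide. Then run your enzyme assay.

If the fragment rises without the precursor, postpone the purification. Isolate sacculi, digest them with muramidase and compare them with the parent's. If 3-3 cross-links and tripeptide stems are gone, follow up the transpeptidase reaction instead.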